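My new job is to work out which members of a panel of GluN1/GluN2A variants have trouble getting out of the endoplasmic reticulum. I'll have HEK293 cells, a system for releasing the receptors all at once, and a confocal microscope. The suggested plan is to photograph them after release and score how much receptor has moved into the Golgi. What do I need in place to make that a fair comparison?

Above all, I need a signal that changes when normal receptors are exported. Golgi overlap is a poor candidate, because in HEK293 cells this receptor reaches the surface in about an hour without detectable accumulation there. I could end up calling the whole panel retained.

Labs don't all see the same thing, so I'll check wild type myself, measuring Golgi enrichment and surface staining at 0, 15, 30 and 60 minutes. GluN1/GluN3A will tell me whether I can see enrichment at all. I'll trust overlap only if it rises for GluN1/GluN2A too.

I also need an external label, so I'll use GluN1-1a carrying extracellular mNeonGreen and the ARIAD retention module, mixed 1:2 with untagged GluN2A. The next day I'll release with 1 µM ligand, fix, and antibody-stain the tag in a second color without permeabilizing. Unreleased cells and released GluN1-1a alone should be blank.

Expression will vary, so I'll divide background-corrected staining by native green fluorescence and normalize to released wild type. My default comparison will be that surface ratio at 60 minutes.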